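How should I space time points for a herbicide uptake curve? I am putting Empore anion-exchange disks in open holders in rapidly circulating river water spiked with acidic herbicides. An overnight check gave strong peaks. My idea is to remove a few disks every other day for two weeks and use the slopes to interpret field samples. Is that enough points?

Put a 0.2 µm polyethersulfone membrane over each disk before worrying about spacing. Unprotected disks in fast river water may begin to lose their structure after roughly seven days, so your entire second week could yield samples that are hard to handle and extract. Neither extra time points nor extract cleanup will fix that. Open holders suit yes-or-no screening over one to four days.

The cause of the damage is unknown, and the one-week estimate is thinly supported, so run a few spares in your tank to see how they hold up.

With covered disks, alternate days are reasonable, though I would add days one and three. Some compounds get halfway to equilibrium in about six days despite the membrane. Renew the water before the samplers clear about 10% of it, measuring concentrations before and after.

Fit each compound's mass to M(t) = M∞(1 − exp(−kt)). Take the linear slope through points up to ln(2)/k and divide by mean water concentration for the sampling rate. Use identical covered assemblies outdoors, within that same time window.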